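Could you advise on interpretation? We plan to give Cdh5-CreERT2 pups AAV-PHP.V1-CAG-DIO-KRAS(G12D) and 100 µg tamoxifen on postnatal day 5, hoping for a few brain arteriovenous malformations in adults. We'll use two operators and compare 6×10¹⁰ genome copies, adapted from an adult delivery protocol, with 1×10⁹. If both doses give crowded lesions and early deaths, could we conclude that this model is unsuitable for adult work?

Your range is anchored to a protocol for different animals and a different goal. An anchor like that keeps estimates near the original case, even after a generous adjustment. Electrophysiologists meet this when they use adult landmarks in two-week-old rats: slow brain waves reverse polarity much deeper than predicted, because different synaptic currents dominate, and correcting for brain size only makes things worse.

Your adult landmark is a dose intended to transduce cells widely. Sparse malformations need very few initiating events, and pup endothelium may also be more vulnerable. Both your doses are too high, so their failure would lead you to abandon a usable model.

Expect death by about day 20 at the higher dose, and nearly sixty lesions with reduced survival at the lower. The dose for roughly two lesions and survival to adulthood is about 3×10⁷ copies, another thirtyfold down. That estimate comes from few animals, so replace your comparison with 1×10⁷, 3×10⁷ and 1×10⁸. Survey each brain completely, record survival to your endpoint, and select the dose that gives the number of lesions you want.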